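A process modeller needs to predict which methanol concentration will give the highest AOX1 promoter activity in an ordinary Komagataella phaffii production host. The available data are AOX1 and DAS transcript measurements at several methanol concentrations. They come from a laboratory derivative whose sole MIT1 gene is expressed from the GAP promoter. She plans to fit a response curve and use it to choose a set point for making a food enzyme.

Each transcript value reflects both methanol concentration and activator supply. Ordinarily Mit1 increases on methanol, but one GAP-driven copy undersupplies it, lowering targets and slowing growth. This curve therefore cannot give the production host's set point. Extra copies can repair growth while leaving the concentration response abnormal.

Refit using native-promoter cells sampled after two to three hours in 0, 0.01, 0.1 and 1% methanol. Expect a peak near 0.1%, and confirm it in the fermenter. Before reusing the derivative, titrate copies against induced native MIT1, checking growth and formaldehyde clearance.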